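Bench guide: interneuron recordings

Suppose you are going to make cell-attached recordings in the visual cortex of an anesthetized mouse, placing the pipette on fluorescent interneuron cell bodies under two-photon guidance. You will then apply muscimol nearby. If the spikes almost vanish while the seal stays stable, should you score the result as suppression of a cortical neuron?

1. Note the source of the spikes. Unidentified extracellular units can be thalamic axons, which also lose most of their firing under heavy muscimol in this preparation. That effect varies between labs and needs checking when you sort such units. Your pipette is on a visible cortical soma, so its identity is known.

2. Compare rates before the drug and about 5 minutes afterward, because muscimol needs time to spread.

3. Score the loss as cortical suppression, since near silence is the expected response of local neurons.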